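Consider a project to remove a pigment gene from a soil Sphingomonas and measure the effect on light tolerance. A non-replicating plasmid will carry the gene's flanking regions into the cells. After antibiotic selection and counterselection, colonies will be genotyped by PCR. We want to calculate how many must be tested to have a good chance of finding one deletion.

Let f be the fraction of screened colonies descended from true integrants, and d the fraction of those carrying the deletion. Assuming independent picks, the chance of at least one deletion among N colonies is

P = 1 − (1 − fd)^N.

Assuming also that f = 1 and d = 1/2, five colonies give better than 95%. But when fd is small, that confidence takes about 3/(fd) colonies. Without a first crossover, f is zero, and neither screening nor stronger counterselection helps.

A stalled screen therefore calls for examining f. Test selection with no-DNA cells, delivery with a replicating plasmid of the same resistance, and integration by junction PCR. Repair failed controls, and resolve any integrants normally.

Otherwise, the donor is the next thing to change. Resistance and GFP between the arms of a replicating donor mark the replacement, while sacB and a red marker identify backbone carriers for removal. Resistant, green, non-red sucrose survivors become the PCR candidates.

Both the missing crossovers and this rescue are known for Agrobacterium Chry5 T-DNA, so their relevance to Sphingomonas needs checking. With good controls and no integrants, pilot the marked replicating donor instead of increasing N.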